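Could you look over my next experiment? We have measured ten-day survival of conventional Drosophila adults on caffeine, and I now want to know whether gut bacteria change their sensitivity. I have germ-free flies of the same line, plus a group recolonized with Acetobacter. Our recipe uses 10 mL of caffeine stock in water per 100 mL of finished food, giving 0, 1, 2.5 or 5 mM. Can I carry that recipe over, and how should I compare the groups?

Survival counts like these arise from everything a fly eats, including whatever carries the compound into the food, on top of its background mortality. That matters when the carrier is DMSO. At 2.5%, it can kill germ-free adults within days while conventional flies tolerate it, making bacteria look protective against the compound. Such an assay needs redesigning around 0.25% or less, with the vehicle checked in every microbial condition.

Your caffeine is dissolved in water, so that problem does not arise. Keep your recipe and proceed as follows.

1. Prepare stocks at ten times the final doses, which means 10, 25 and 50 mM. Check that they have dissolved, then filter sterilize them.

2. Add 10 mL of stock to 90 mL of cooled, still liquid sterile food. Give the zero dose 10 mL of sterile water. This is the only untreated control each group needs.

3. Run conventional, germ-free and recolonized flies together on all four doses, using the same food batch. Match their ages and densities, and set up several vials per sex and treatment.

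4. Count deaths daily for ten days, and transfer every group to fresh food on the same schedule. Record escapes as censored observations.

5. Verify microbial status at the beginning and end, so that you know the germ-free flies stayed clean and the Acetobacter persisted.

6. Estimate the effect of caffeine against each group's own zero dose, keeping the sexes separate and accounting for flies sharing a vial. Then test the interaction between dose and microbial condition.

If survival falls more steeply with dose in germ-free flies, you can read that as evidence that bacteria reduce sensitivity to dietary caffeine. Whether they break it down would take a separate measurement.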